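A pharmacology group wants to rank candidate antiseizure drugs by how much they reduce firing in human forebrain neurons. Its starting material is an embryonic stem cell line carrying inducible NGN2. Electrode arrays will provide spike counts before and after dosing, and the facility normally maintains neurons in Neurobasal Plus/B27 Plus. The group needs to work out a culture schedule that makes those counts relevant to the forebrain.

Drug responses depend on channels and receptors, which vary with regional identity. NGN2 makes neurons without ensuring forebrain identity, so six days of BMP, MEK and WNT inhibition should precede doxycycline.

Identity remains adjustable at replating, when Plus drives it posteriorly. Posterior neurons also spike, so counts conceal the shift. A week later, Plus aids firing while barely altering identity.

It follows that cells should spend seven days in standard Neurobasal with retinoid-free B27, then enter Plus. Because this extrapolates from iPSCs, verify high FOXG1 and TBR1 and low HOXA1.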